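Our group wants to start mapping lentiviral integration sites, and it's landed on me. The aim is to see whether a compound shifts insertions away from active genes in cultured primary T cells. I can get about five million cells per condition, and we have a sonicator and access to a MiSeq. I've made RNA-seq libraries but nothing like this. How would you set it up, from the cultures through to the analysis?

I'd use sonication and linker-mediated PCR, following the published INSPIIRED protocol. Activate cells from three donors, add compound or vehicle before transduction, and aim for 30% transduced. Include untransduced cells and, ideally, a LEDGIN as a retargeting control. Harvest half around day 3 and half around day 7 to 10. The later sample has less unintegrated DNA, but cells expressing an HIV reporter may be outgrown, which could favor silent sites, so check that any shift is also present early.

Shear 2 to 3 µg of DNA to roughly 500 bp, ligate linkers, and run nested LTR-to-linker PCR in quadruplicate, blocking the internal vector fragment. Use different linkers per sample to catch contamination. Sequence paired-end with 20% PhiX, piloting on vehicle cells first.

Trim, align and collapse reads to unique sites, aiming for several thousand per sample. Compare the fraction in expressed genes, using your own RNA-seq and treating donors as replicates. Counting reads instead would mostly measure PCR bias.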